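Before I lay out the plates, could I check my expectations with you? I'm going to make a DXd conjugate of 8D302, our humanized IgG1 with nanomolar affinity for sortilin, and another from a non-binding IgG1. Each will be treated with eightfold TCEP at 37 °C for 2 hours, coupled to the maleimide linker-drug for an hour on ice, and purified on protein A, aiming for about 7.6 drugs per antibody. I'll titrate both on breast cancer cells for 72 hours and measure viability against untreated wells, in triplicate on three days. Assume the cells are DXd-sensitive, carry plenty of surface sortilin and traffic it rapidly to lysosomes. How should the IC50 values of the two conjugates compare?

Let's follow the DXd from coupling to cell death. TCEP opens the four interchain disulfides, giving eight attachment sites. Could that spoil binding? The variable domains keep their buried disulfides, the chains stay associated noncovalently, and the drugs sit away from the binding site. We would need roughly a tenfold or greater affinity loss to threaten the comparison, and little change is likely.

Leftover TCEP can consume some maleimide, so we need excess linker-drug and a measured loading for both conjugates. Protein A then retains antibody while unattached drug washes away. Brief acid elution won't destroy DXd, since acid favours its active lactone, but we should neutralise promptly to limit aggregation.

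In the wells, 8D302 carries its drug to lysosomes, where cleavage releases DXd to reach nuclear topoisomerase I. Some diffuses out, but mostly after targeted delivery has occurred. The control enters mainly through much slower fluid uptake. Could free drug close that gap? At 100 nM conjugate we have about 760 nM payload, so 1% free gives roughly 8 nM, enough to matter. At 1 nM conjugate it gives only 0.08 nM. With thorough washing, this mainly affects the top doses. Seventy-two hours allows most dividing cells to enter S phase, although killing may be incomplete.

We should therefore expect 8D302-DXd to have a clearly lower IC50, roughly in the nanomolar range and plausibly tenfold or more below the control. If the control never reaches 50% inhibition, we report its IC50 as greater than the highest dose.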